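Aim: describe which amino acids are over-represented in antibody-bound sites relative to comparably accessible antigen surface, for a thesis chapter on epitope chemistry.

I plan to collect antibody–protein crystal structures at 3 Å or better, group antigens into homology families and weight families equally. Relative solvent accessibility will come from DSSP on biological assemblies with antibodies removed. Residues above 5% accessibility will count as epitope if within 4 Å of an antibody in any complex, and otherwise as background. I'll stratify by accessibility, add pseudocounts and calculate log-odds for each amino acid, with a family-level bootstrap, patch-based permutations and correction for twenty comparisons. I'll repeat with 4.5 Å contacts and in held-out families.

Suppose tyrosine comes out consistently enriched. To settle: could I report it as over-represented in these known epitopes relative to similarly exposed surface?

What your score registers is how often a residue type lies close to an antibody, so the question is whether tyrosine could score highly without being unusually common in bound sites.

Exposure is the obvious alternative, since antibodies touch protruding residues more readily, but you compare within accessibility strata. Removing antibodies before running DSSP prevents epitopes from appearing buried, and using biological assemblies keeps subunit interfaces out of the background. The abundant tyrosines in antibody binding loops cannot leak into the result, because you count antigen residues. Heavily studied antigens could dominate, but equal family weights, the family bootstrap and held-out families address that.

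Size deserves more thought. At equal relative accessibility, tyrosine presents more area than a small residue, so even a randomly placed footprint may catch it more often. Patch permutations account for spatial clustering, although how much of the size effect they capture depends on how patches are drawn. This would matter if you claimed that antibodies prefer tyrosine per unit area, or that it contributes more binding energy. For a description of residue frequencies at matched relative accessibility, size is a possible explanation of the enrichment and does not make it false. The 4.5 Å repeat also checks dependence on the contact boundary.

The background will contain real epitopes that nobody has crystallized. That would most plausibly weaken the contrast, and it does not undermine a statement about known sites. Likewise, crystallized complexes are a selected sample of immune recognition, but your wording already confines the conclusion to them.

I would go ahead as planned. If tyrosine stays enriched through these checks, you can report it as over-represented in these known epitopes relative to similarly exposed surface, with exposure defined by relative accessibility as you describe. I am quite confident in that reading, and the risk of it misleading is low because it claims neither a mechanism nor a rule for all epitopes.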